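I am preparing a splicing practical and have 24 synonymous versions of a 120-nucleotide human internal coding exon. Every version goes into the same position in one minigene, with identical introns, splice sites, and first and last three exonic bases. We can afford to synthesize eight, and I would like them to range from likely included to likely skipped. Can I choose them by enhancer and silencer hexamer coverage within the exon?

Yes, coverage within the exon is suitable here. It becomes misleading when candidates come from different genomic surroundings, because a segment can look good merely by lying in an enhancer-rich or silencer-poor region. In that setting, you would subtract flanking intron coverage from exon coverage and divide by whichever is greater.

Your versions all share the same introns. Flank coverage is therefore a constant for each motif list, and adjusting for it could not reverse the order of any two versions on that list.

Go ahead as you proposed. Scan the sense strand of each version, leaving off the three bases at either end. Mark the positions covered by enhancer hexamers, counting overlaps once, and divide by the 114 positions scanned. Do the same for silencers. Choose three versions with high enhancer and low silencer coverage, three with the opposite pattern, and two in between.

Motif content gives only a rough forecast of inclusion, so have the students measure the included and skipped products by RT-PCR, with the original exon alongside if you have it.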